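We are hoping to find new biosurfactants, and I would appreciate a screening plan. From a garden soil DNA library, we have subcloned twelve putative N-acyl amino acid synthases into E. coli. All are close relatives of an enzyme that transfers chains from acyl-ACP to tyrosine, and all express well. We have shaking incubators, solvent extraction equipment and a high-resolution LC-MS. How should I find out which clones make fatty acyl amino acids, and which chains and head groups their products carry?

Most people would grow the clones and extract the cultures, and that is what you should do.

That approach becomes unreliable with adenylating candidates, such as GH3-like proteins, which activate free fatty acids with ATP. They can be silent in living E. coli, perhaps because little free acid is available. They are best tested in lysate with ATP, magnesium, amino acid and both plain and hydroxy fatty acids in detergent. Your candidates belong to a family that uses acyl-ACP, which the host makes throughout growth, so their donor is already in place.

Induce all twelve in replicate, with an empty-vector strain treated identically. Acidify each whole culture and extract it with ethyl acetate, so that you also recover products released into the medium. Run negative-mode LC-MS and search for combinations of common fatty acids and amino acids. Add their masses, subtract 18.011 for water and subtract another 1.007 for the deprotonated ion.

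Keep the peaks that the control lacks, assign their head groups by fragmentation and confirm your leading products against standards.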